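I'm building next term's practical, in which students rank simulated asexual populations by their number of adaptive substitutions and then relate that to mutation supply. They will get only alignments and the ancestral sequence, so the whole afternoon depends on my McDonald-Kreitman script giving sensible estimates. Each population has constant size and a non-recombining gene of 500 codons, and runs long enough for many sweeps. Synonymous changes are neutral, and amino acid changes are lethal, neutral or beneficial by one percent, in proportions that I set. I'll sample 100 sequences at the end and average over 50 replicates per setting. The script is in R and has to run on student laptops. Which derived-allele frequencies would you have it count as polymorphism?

Your script will subtract the expected neutral amino acid substitutions from the observed total, estimating that expectation as synonymous divergence times the ratio of nonsynonymous to synonymous polymorphism. So we want the frequencies at which that ratio best reflects neutral changes alone.

The usual advice is to discard rare variants, because mildly harmful mutations linger there. You have none, since lethals never reach the sample. Sequencing error is absent too, and the known ancestor largely settles which allele is derived. The only contaminant is beneficial mutation still on its way up.

Consider where that accumulates. In an illustrative haploid population of ten thousand, a one percent advantage gives a fixation chance near two percent, two hundred times the neutral chance, before interference. If beneficial mutations arise a hundredth as often as neutral amino acid changes, they are a percent or so of the youngest variants, yet could rival or outnumber neutral ones near fixation. Selection needs about a hundred generations to make much difference, so rare variants have been enriched least.

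Without recombination, raising the mutation supply also makes beneficial lineages compete and linger at intermediate frequencies. Counting them inflates the neutral expectation and removes real adaptive substitutions from your estimate. That bias can differ between settings, which puts the students' ranking at risk.

Hitchhiking is less troubling, because it carries neutral synonymous and neutral amino acid changes alike. Sparse counts matter more, as you have only about 375 synonymous sites and sweeps erase diversity. However, what recovers after a sweep is mostly rare, so a low window retains much of the information at trivial computing cost.

I would count only derived alleles present in one to five of the 100 sequences. Pool the counts over the 50 replicates before taking ratios, and check once against the true beneficial fixations logged by your simulator. I am fairly confident of the ranking, though I expect some underestimation where beneficial mutations are a large share of the input.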